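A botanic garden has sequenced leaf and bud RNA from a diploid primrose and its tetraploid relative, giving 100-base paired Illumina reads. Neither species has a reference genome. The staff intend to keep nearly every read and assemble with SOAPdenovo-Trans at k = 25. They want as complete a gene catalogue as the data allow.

Start from how reads become a graph. A base of quality Q is wrong with probability 10^(−Q/10), and quality usually declines along a read. Each miscall corrupts up to k overlapping k-mers, here 25, while adapters add foreign ones. Keeping poor tails therefore buys coverage at the price of false branches.

Whether that pays depends on the assembler. Trinity and Trans-ABySS usually gain slightly from light trimming. SOAPdenovo-Trans at k = 25 can lose about half its recovery of conserved BUSCO genes. Graph disruption is the probable, though unproven, explanation.

The preparation follows from this. Repair errors with Rcorrector, saving the originals for variant analysis, since correction may erase differences between the tetraploid's gene copies. Then remove what remains with Trimmomatic: adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Accept losing around a quarter of the reads. Q15 is only a starting point, so assemble lightly trimmed reads too and compare BUSCO scores.

Finally, shorter k-mers need less overlap to connect reads. Try k = 21 and multiple k-mers on the strictly filtered set against Trinity, which they can match or beat.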